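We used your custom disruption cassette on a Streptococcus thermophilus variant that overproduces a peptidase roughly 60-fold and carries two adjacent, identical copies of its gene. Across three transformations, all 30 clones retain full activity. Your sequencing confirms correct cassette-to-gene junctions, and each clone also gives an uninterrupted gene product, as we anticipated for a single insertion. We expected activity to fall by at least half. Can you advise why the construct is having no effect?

Most likely, every clone has the cassette in the copy that contributes little. Duplication alone hardly explains 60-fold overproduction, so the copy following the duplication junction may have a stronger promoter. Identical copies can yield knockouts very unequally, so even 30 clones may miss it.

Cassette-to-gene junctions cannot distinguish the copies. Map each insertion by pairing a cassette primer with one upstream of the duplication or across its junction, and confirm that the duplication survives. Tandem repeats can also expand, so measure copy number by qPCR or sequencing depth. Long reads would show each copy's context.

To exclude assay saturation, compare initial rates in serial dilutions of parent and clone extracts, normalised to total protein.

If one copy is never hit, try a homology arm specific to its position, or compare junction and native promoter reporters for indirect evidence.

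To eliminate activity, we recommend replacing the whole array using homology arms in the unique flanking DNA.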